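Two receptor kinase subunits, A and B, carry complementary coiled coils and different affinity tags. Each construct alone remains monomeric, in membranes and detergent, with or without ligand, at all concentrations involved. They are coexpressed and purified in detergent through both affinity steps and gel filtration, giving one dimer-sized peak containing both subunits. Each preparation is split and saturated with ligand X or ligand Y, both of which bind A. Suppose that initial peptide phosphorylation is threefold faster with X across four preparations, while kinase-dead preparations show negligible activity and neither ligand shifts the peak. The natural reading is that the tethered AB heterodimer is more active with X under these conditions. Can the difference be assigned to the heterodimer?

The assignment depends on whether AB is the species doing the work in both halves of each preparation. Tethering gives an interpretable comparison when the tether dictates the pairing, so my first concern would be receptors that also associate on their own. Since both ligands bind A, a small population of highly active AA could hide within a dimer-sized peak and respond preferentially to X.

Here, however, the two affinity steps select complexes carrying both tags. Homodimers would have to accompany them or form afterwards by exchange, yet each construct remains monomeric in membranes and detergent, with or without ligand, at the relevant concentrations. Even an A subunit released from its partner therefore has no supported route to AA. Free monomers should have been removed by gel filtration, and substantial ligand-induced dissociation would have altered the peak.

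Next, X might join heterodimers into larger, more active assemblies. Neither ligand shifts the peak, which argues against stable clustering, and X does not bridge A subunits on their own. Fleeting encounters between dimers would escape gel filtration, but the claim that AB is more active with X does not specify the steps by which it becomes activated.

That leaves the assay itself. A copurifying kinase, or one introduced with the ligand, should also phosphorylate peptide in the kinase-dead preparations, where activity is negligible. Splitting each preparation matches enzyme concentration and detergent, saturation removes unequal occupancy, and initial rates avoid substrate depletion. Reproduction across four preparations makes a purification accident unlikely. The tether and detergent could make the receptor behave differently from its native counterpart, but the conclusion is already confined to this construct under these conditions.

I would accept the assignment without further controls. The tethered AB heterodimer phosphorylates the peptide about threefold faster with X than with Y.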